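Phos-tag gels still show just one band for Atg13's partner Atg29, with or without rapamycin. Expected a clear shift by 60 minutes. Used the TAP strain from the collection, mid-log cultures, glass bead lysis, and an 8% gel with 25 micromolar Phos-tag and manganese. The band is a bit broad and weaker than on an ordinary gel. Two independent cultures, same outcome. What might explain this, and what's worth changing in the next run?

I suspect the TAP tag and gel conditions are blurring a real shift. Atg29 is phosphorylated at many sites, so a broad, weak band could be unresolved forms, with the slowest transferring poorly. I'd change these things:

1. Improve the transfer. Soak the gel three times for 10 minutes in transfer buffer with 10 mM EDTA, then once without, and wet transfer overnight.
2. Quench before lysis, since phosphatases work quickly in native extracts. Add TCA to the culture to 10%, wash the pellet with acetone, and bead beat in EDTA-free SDS buffer.
3. Run longer on a 6% gel, comparing 25 and 50 µM Phos-tag. If it stays broad, try zinc Phos-tag in Bis-Tris.
4. Confirm induction with fresh rapamycin at 200 ng/mL, and include one to two hours of nitrogen starvation. Atg13 should collapse to a faster band.

The quickest test is lambda phosphatase on part of each sample, after diluting out the SDS. If the band sharpens, drops or strengthens, the phosphoforms are there and the problem is resolution or transfer. No change points to lysis or induction.

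Run an ordinary gel alongside, since Atg29's shift is often visible without Phos-tag. If neither shows it, replace the roughly 20 kDa TAP tag with 3xHA. Even a small tag might interfere with modification, so if that also fails, check untagged Atg29 with its own antibody, or by mass spec after a native pulldown of tagged Atg17 with phosphatase inhibitors.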